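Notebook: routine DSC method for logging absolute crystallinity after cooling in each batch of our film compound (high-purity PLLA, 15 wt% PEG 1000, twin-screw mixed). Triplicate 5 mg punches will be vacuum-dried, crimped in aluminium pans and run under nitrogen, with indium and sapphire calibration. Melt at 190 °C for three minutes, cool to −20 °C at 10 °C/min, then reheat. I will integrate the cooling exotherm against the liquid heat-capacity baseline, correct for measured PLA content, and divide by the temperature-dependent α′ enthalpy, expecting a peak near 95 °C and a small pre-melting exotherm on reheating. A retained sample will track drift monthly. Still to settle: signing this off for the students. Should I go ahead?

An absolute crystallinity needs both the right heat and the right enthalpy to divide it by, so I have looked at each.

The heat measurement looks sound. Drying and nitrogen limit hydrolysis and oxidation, and three minutes at 190 °C should allow little transesterification with PEG. Aluminium is effectively inert here, and PEG 1000 is too involatile for much loss under mild drying. Any PEG that crystallizes will do so near or below room temperature, well clear of the PLLA peak. Your baseline, PLA content correction and temperature-dependent enthalpy are appropriate, and integrating on cooling avoids reorganization during reheating.

The divisor is less secure, because PEG does more than dilute and soften the polymer. The rule that crystallization below roughly 100 °C gives α′ comes from neat PLLA. By increasing chain mobility and lowering the equilibrium melting point, PEG can shift formation of the ordered α form to lower temperatures. At 15 wt%, a peak near 95 °C could therefore represent a mixture, or mostly α.

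A small exotherm before melting would not settle this. It is consistent with some α′ converting to α, but a minority fraction could produce it, as could ordinary recrystallization. The distinction matters because α releases more heat per gram, by roughly a quarter to a third. Dividing its heat by the α′ value would overstate crystallinity by a similar proportion. Calibration and the retained sample would both look fine, and batch variation in PEG could change the crystal form and masquerade as a change in crystallinity.

I would make one check before signing off: run wide-angle X-ray scattering on samples given this exact cooling programme, without reheating, spanning your usual PEG contents. Use the enthalpy for the form found, or a weighted value for a mixture. I am fairly confident the pure α′ assumption is at risk, though I cannot predict the proportions.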